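Flat, vacuolated cells can stain for O4, a marker of the myelin-forming oligodendrocyte lineage. I've been reading that the factor Sox10 alone produces such cells from rat fat stroma without fully converting them, so counting O4 flatters an incomplete reprogramming recipe.

My other reading concerns Slc6a4-Cre, a genetic switch used to mark mouse thalamic neurons for killing. At birth it also faintly labels deep cortical neurons, and treatment then depletes those too, probably directly. In both cases, a label trusted from one setting takes in extra cells in another.

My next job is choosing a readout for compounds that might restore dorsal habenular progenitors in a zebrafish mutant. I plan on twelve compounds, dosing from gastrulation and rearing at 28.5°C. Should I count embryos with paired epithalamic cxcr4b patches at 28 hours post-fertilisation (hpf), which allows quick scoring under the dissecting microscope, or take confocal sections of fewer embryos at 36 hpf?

The quick option lets a single stain tell me which cells I have. My O4 would be cxcr4b, and my unexpected cortical neurons would be the projection neurons of the pineal, between the habenulae. They supply most of the paired signal at 28 hpf, when even normal habenulae show nothing or a few cells on the left.

Those patches can survive complete habenular failure. I could therefore call a useless compound a rescue or, if untreated mutants also score positive, miss a useful one. Unlike the O4 counters, though, I can keep my marker by changing when and where I read it.

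I'll take the 36 hpf option. With HuC/D to show neurons and a nuclear stain, I'll outline the pineal anatomically and score cxcr4b in each flanking habenula. Essentially all stage-matched normal siblings must be positive. Any hit then gets confirmed with habenular brn3a at 48 hpf.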